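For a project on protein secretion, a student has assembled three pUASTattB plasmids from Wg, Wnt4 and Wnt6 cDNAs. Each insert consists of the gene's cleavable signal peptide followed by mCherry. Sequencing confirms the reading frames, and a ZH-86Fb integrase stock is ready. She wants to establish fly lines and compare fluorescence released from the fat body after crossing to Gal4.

**When does a Wnt project need a different UAS vector?**

The concern arises when the plasmid encodes an active ligand such as untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10. These can be lethal in pUASTattB before any driver is introduced, probably because hsp70 is never fully off. Larger injections may not overcome this, so flanking insulators are the sensible starting design. That advice rests on limited evidence, and some labs obtain Wg lines without them.

**Does that concern apply to her plasmids?**

It does not, because she has kept only the signal peptides. They direct mCherry into the secretory pathway and have no Wnt signalling activity. Any uninduced expression would yield a little fluorescent protein, so recloning is unnecessary.

**How should she proceed?**

She should keep pUASTattB and inject roughly 200 to 300 embryos per plasmid, all at the same site. Recording survival and founders beside a known harmless plasmid will verify that the injections went normally. She can then establish stocks, cross them to her driver and compare secretion.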